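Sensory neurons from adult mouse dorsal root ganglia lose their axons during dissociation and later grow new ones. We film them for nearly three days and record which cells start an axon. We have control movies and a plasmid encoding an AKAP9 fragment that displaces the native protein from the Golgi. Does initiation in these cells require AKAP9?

A neuron registers initiation only if it both survives and grows, so apparent initiation equals viable fraction times initiation among viable cells. In adult rat sensory neurons, the fragment reduces long-term viability, so it can mimic a block. Reserve it for readouts at 24–36 hours.

For long movies, nucleofect BFP-marked Cas9 targeting AKAP9 before plating, alongside non-targeting controls. In rat, this lowers AKAP9 by 48 hours and blocks initiation through 64. Mouse timing needs checking, so stain at 48 hours. Divide initiators by viable, initially axonless neurons, and confirm that survival matches controls.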